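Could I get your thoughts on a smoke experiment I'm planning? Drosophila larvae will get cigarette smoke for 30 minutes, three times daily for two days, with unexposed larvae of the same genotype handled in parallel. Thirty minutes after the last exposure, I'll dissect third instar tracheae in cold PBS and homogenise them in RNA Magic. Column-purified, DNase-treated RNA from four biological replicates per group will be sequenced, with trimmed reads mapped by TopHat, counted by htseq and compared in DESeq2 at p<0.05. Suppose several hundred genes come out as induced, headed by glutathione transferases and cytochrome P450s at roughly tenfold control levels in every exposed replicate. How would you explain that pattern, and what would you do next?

Larval tracheae are essentially single-layered epithelial tubes open to the air, so smoke reaches the very cells you are sequencing. Its aldehydes, quinones and oxidants modify cysteines on Keap1, allowing CncC, the fly Nrf2, to accumulate and switch on detoxification genes. P450s oxidise foreign compounds, and glutathione transferases conjugate reactive ones. Six exposures over two days give ample time for those transcripts to build up.

So I would read your pattern as an airway detoxification and antioxidant response, probably driven largely by CncC. I do wonder whether your p<0.05 is adjusted, since testing roughly 10,000 genes could otherwise yield hundreds of chance hits. Use DESeq2's adjusted values for the full list, but chance will not explain tenfold induction of related enzymes in all four replicates.

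Next I would confirm a few leading genes by qPCR in fresh samples and look at a gstD1-GFP reporter in exposed tracheae. Then I would knock down cncC with btl-GAL4 and ask whether the induction is lost and the larvae tolerate smoke less well.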